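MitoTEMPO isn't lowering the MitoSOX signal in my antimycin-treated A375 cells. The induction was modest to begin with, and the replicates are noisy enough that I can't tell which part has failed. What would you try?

I'd fix the induction first, because you can't judge a rescue against a small, noisy rise.

Weak antimycin is my first suspect, so try a fresh stock at 1, 5 and 10 µM for 30 to 60 minutes. Next is excess MitoSOX, which disturbs mitochondria and adds nuclear background, so compare 1 and 2.5 µM for 20 minutes at 37°C. Load before adding antimycin, since depolarization reduces uptake. For the noise, stain one suspension from a subconfluent flask, split it into tubes, stagger additions to match read times, and take live singlet medians.

One run comparing vehicle, old antimycin, fresh antimycin and 50 µM menadione should locate the fault. If fresh beats old, it was the stock. If only menadione works, suspect the antimycin conditions or low respiration in these glycolytic cells. If nothing works, replace the dye and check the detector settings.

Once you have a steady threefold rise or so, try fresh MitoTEMPO at 10, 25 and 100 µM, added an hour before antimycin and kept present throughout, since its uptake also depends on membrane potential. Include unstained and MitoTEMPO-only controls.

If induction stays weak, try a day in galactose medium to increase respiration, watching viability. Alternatively, give antimycin plus 0.5 µM rotenone in glucose-free medium for 4 to 6 hours before staining, since glucose can blunt the response in glycolytic cells. This doesn't hold everywhere, so check signal and viability with and without glucose, each against its own vehicle. If only the rescue fails, try 1 µM rotenone, which releases superoxide into the matrix, where MitoTEMPO accumulates.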